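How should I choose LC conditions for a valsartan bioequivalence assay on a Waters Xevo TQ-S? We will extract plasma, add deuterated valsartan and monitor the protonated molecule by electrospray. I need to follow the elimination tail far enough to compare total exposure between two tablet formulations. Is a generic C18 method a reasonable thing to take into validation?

Most people would begin with 0.1% formic acid, and it may prove adequate. Accepting it untested could cost you late time points, though. On at least one Agilent 6495 with a Jet Stream source, replacing it with 1 mM ammonium fluoride raises the [M+H]+ response of most sartans about tenfold. Your Xevo has a different source, so you need to measure whether it gains anything.

Spike blank plasma extract with valsartan at 5–10 ng/mL. Run three 2 µL injections with 0.1% formic acid, flush the system, and run three with 1 mM ammonium fluoride instead. Use the same column, gradient and source settings throughout, and open up the acquisition window so that a retention shift cannot hide the peak.

Look at both area and signal-to-noise for the weaker transition, because a larger peak is little help if the noise grows with it. Do this before validation, while the eluent is still easy to change. Take fluoride forward if signal-to-noise rises, and keep formic acid if it does not.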